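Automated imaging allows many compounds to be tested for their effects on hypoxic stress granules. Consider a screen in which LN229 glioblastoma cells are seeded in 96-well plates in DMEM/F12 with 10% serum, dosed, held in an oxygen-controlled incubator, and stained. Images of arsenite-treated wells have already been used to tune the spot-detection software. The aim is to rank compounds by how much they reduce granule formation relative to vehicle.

Ranking inhibitors requires vehicle wells that respond. Dosing directly into growth medium puts this at risk, because DMEM/F12 supplies about 0.5 mM sodium pyruvate, which can block hypoxic granule assembly. Every well may then look inhibited, however well the software detects arsenite granules.

Make dosing a complete medium exchange. About one hour before hypoxia, wash the wells and add compounds or vehicle in pyruvate-free, high-glucose DMEM containing glutamine and 10% serum. Prepare a normoxic plate identically. Halve the volume just before exposure, then start with two hours below 1% oxygen. Fix each plate as it emerges, since granules can vanish during a 15–30 minute queue. Measure the percentage of cells with cytoplasmic foci containing both TIAR and G3BP2, and the foci per positive cell, using at least 100 cells per condition in triplicate.

Pyruvate's effect has not been widely tested. Before screening, compare growth medium with the assay medium, both with and without 1 mM pyruvate, under hypoxia and normoxia. Adopt the shortest exposure giving a clear response with negative normoxic wells.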